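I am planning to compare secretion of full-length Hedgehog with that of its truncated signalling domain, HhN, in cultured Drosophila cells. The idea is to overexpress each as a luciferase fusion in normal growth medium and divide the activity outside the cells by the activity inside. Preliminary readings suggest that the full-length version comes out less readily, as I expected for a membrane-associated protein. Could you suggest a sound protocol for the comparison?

The most useful change is to supplement the medium with cholesterol. Insect cells depend on external sterols, and serum alone may not support the cholesterol-dependent self-cleavage of abundant Hedgehog. Unprocessed protein mostly remains in the endoplasmic reticulum, reducing your numerator and swelling your denominator. That looks just like membrane retention.

Start a water-dispersible preparation once transfection is finished, ideally five days before induction. Renew it whenever you change medium, through to collection, for both constructs.

To set the dose, compare none with half, normal and double the recommended strength. Test the carrier too, since it may affect release. On lysate blots, divide the processed band by the sum of processed and precursor bands to obtain f. Use the least cholesterol that maximizes f without harming the cells.

Where supply was inadequate, expect better cleavage and secretion of full-length Hedgehog, with no increase for HhN. Publish f and the dose with your ratios. HhN has its own trafficking bottlenecks, so the difference that persists is not a measure of anchor strength.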